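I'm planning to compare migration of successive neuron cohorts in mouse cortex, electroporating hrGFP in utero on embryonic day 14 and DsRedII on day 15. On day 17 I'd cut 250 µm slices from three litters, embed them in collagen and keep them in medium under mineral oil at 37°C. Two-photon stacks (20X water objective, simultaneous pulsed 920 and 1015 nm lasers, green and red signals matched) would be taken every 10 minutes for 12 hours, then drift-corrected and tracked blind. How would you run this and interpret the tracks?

Slice time-lapse imaging relies on tissue that tolerates culture and retains its radial glial scaffold. Embryonic mouse cortex at 250 µm suits it well, with collagen holding the slice still and gas-permeable oil limiting evaporation.

Two pulsed lasers could bleach the labels or stall neurons, but you are taking only 73 stacks, with excitation confined to the focal plane and long dark intervals. Damage would need to slow cells progressively to distort the comparison, which is unlikely at modest power with these wavelengths. Moderate fading would not alter measured positions. Comparing early and late speeds, and final positions in an unscanned region, is enough to check.

Cohort identity also deserves thought, because progenitors can retain the first plasmid and receive the second. Some cells will carry both colours, but dilution through division should leave largely distinct populations, and two days gives DsRedII adequate time to mature.

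I would run it as planned, using coronal slices with intact pia, shallow, oxygenated and buffered medium, and the lowest usable power. Keep oil off the water objective, set channel bleed-through from single-colour samples, and score double-labelled cells separately. Measure speed, pauses and radial displacement by cortical zone. Expect green cells to be further along, many moving radially into the cortical plate, and red cells to be deeper, often multipolar and slower. These tracks should reflect real migration, with the cohorts a day apart in maturity, so compare cells in the same zone and migratory mode before attributing differences to birthdate itself.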